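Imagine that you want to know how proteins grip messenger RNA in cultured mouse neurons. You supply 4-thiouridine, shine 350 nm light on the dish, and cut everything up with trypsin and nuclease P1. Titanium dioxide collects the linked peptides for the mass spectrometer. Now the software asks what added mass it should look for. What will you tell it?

You'll probably say 306.0253 daltons, because P1 leaves a single phosphate. But in yeast given 4-thiouracil, with this wavelength, lengthy P1 digestion and this enrichment, first place goes to 385.9916. That's one more phosphate, sitting mostly on the nucleotide, and we don't know how it arrives. Neurons may or may not give the same order, so let your data tell you. Search for 306.0253, then for both masses, keeping the false discovery rate at one percent. If the second search adds matches whose fragments convince you, keep both. Otherwise, drop the heavier one for that dataset.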